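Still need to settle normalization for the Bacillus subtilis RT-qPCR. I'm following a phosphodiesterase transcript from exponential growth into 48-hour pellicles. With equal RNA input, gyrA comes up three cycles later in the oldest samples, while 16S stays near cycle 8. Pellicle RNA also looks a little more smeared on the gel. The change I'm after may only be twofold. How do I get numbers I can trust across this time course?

Normalize to the geometric mean of three validated mRNA references. Your gyrA shift probably reflects slower growth plus degradation, both of which stable 16S can mask.

1. Harvest onto frozen killing buffer, bead-beat promptly in phenol, treat with DNase and confirm comparable RNA integrity.
2. Add a foreign RNA before reverse transcription. If it comes up late in pellicles, clean up or dilute those samples.
3. Use random hexamers, similar amplicons of 70 to 120 bases, measured efficiencies and no-RT controls.
4. Pick six to eight steady candidates from SubtiWiki expression data and rank them across your time course with geNorm or NormFinder.
5. Run four to six biological replicates.

If no references hold steady, report copies per nanogram of RNA and confirm the change with tagged protein.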